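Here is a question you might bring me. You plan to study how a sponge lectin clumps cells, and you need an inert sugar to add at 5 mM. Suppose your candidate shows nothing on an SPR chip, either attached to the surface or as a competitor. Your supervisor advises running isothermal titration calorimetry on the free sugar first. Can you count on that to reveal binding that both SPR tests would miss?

Yes, use it. Calorimetry needs no linker and no reporter. In the lectin PHL, it detects galactose binding, about as tight as fucose binding, that both those tests miss.

Match your buffers, subtract sugar-into-buffer heats, and run your known ligand alongside. Binding can give little heat, so repeat a flat titration at another temperature. If you get a Kd, work out 5/(Kd + 5), in millimolar units, and switch sugars if that occupancy is appreciable. If both runs stay flat through 5 mM, go ahead with your candidate.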